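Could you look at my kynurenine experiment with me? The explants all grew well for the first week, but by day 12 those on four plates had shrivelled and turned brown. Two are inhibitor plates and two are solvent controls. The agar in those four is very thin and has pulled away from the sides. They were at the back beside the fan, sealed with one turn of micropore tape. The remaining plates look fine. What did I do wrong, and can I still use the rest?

Those four plates almost certainly dried out. Micropore lets water vapour through, and the fan speeds the loss, especially from thinly poured plates. With controls equally affected, kynurenine is unlikely to be responsible.

You can use the rest, provided their agar hasn't noticeably shrunk, since water loss concentrates both medium and inhibitor. Compare their depth with an unused plate, especially those nearest the fan. Exclude dried plates regardless of treatment, record why, and move the others today. If that leaves fewer than three plates per treatment, treat this run as preliminary.

For the next run:

- Pour a measured 25 to 30 mL per 90 mm plate, and keep drying time in the hood short.
- Use two turns of micropore. Parafilm holds water better but changes gas exchange, so use it on all plates or none.
- Keep plates out of the draught, mix treatments across the shelf and rotate them twice a week. If you can't avoid the fan, use a loosely lidded clear box.
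- For long cultures, transfer to fresh medium every two weeks or so.

To find the safe spots, weigh a few taped spare plates, leave them around the shelf and reweigh after three days. Each gram lost is a millilitre of water.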